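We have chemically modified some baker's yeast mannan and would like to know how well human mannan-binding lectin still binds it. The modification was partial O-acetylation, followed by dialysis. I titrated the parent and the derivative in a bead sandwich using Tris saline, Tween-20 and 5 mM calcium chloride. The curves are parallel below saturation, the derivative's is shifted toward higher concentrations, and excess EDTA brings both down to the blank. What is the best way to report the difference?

Use the curves you have, and report their horizontal shift. Subtract the blank, choose a signal within both unsaturated ranges, and divide the derivative concentration by the parent concentration at that signal. Give this as the fold loss of sandwich activity at 5 mM calcium, with its uncertainty from replicates. That buffer can exaggerate the loss when a modification introduces carboxylates, as TEMPO oxidation does, and then both polymers need comparing at 5, 30 and 100 mM calcium. Your acetyl groups are uncharged and add no carboxylates, so the ordinary single-buffer comparison is appropriate.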